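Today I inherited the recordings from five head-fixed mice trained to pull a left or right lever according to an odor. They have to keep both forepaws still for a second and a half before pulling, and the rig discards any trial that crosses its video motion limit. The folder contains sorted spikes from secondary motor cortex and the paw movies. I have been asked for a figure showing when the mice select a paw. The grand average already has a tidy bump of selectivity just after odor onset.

A quick figure would label that bump as selection when it might reflect a paw that is already moving. The rig only guarantees that movements were small. A slight flex on every left trial could pass, and its command or feedback would look like selectivity.

So I need to know whether the movies give away the instruction. I will extract each paw's centroid and luminance, zeroed before the odor so that early twitches stay visible. Using only retained trials, I will fit a cross-validated linear discriminant for each mouse over the odor and waiting periods, and judge it against label shuffles. I also want each paw's trace under that mouse's selectivity curve to compare their timing.

Then I will look for the bump in mice whose movies decode at chance. If they have it, I can build the figure on them, noting that I have no electromyography to exclude isometric tension. If only the predictable mice have it, I will mark it as possibly movement-related, which is as far as a correlation takes me.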